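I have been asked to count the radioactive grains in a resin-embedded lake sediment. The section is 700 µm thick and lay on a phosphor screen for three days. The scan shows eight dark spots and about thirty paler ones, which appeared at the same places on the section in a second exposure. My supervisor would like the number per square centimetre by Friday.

Pale spots from a section this thick would worry me in a high-voltage gas detector. There, surface air pockets can imitate grains, probably through electrical discharge, and I would check whether each spot counted steadily over time. But this image came from a phosphor screen, which stores energy passively with no voltage applied, so those discharges cannot occur. I will subtract background, count the reproducible spots above our usual detection limit and divide by the section's area. I will report that as detectable grains per square centimetre.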